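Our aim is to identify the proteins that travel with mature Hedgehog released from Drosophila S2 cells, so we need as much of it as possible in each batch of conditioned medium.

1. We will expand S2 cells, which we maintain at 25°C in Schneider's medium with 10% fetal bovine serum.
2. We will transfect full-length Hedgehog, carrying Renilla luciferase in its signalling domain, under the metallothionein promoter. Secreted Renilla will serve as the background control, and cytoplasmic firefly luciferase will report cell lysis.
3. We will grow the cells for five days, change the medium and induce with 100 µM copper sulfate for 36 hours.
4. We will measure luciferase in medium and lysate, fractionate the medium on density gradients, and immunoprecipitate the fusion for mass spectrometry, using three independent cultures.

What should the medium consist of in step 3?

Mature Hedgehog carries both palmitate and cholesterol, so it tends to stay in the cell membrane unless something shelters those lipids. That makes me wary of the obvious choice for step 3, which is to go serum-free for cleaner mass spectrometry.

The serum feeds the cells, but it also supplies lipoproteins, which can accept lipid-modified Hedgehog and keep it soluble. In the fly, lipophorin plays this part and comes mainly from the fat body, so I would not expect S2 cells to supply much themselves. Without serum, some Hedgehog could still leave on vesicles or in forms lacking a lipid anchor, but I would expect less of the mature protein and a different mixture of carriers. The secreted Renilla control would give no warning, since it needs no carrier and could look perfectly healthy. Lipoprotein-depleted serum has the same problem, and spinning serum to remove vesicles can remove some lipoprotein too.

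So I would keep the serum and let the gradient and immunoprecipitation remove most of its albumin. But does it supply enough cholesterol to make mature Hedgehog in the first place? Cholesterol is a reactant in the precursor's self-cleavage, and insect cells cannot synthesise sterols. Everything available for that reaction must come from the medium. An amount that supports growth may fall short when copper drives strong expression, leaving uncleaved precursor inside the cells. That precursor would still carry Renilla, so I could mistake its signal for mature protein held back by its anchors.

Since yield is the priority, I would guard against that risk from the start. I would use Schneider's medium with 10% serum and a water-dispersible cholesterol concentrate at the supplier's 1× strength throughout the five days, then replace it with the same supplemented medium plus 100 µM copper sulfate. The secreted Renilla control would receive identical medium. A lysate blot comparing precursor and cleaved fusion, beside one small unsupplemented culture, would show whether processing has improved.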